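To see whether red light raises nitric oxide, researchers watch a fluorescent probe in retinal cells bathed in clear buffer. The signal climbs when pyruvate is supplied and stays flat without fuel, possibly because respiration is involved.

Feeding also shapes early-weaning experiments. Separated mouse pups stay near normal weight on moistened chow but fall behind on recovery gel, possibly through malnutrition. Either way, a nutritional gap can be misread as a finding about the treatment.

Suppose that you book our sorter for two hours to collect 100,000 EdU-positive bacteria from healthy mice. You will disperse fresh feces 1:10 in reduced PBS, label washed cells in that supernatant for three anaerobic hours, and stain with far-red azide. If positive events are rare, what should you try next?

Look at what the cells live on, because organisms on unverified rations may perform far below capacity. Your supernatant is the counterpart of the buffer and the gel, and replication is the performance lost. A longer booking would mostly collect background.

Diluted supernatant by itself produces essentially no labeling in three hours, probably because it cannot support replication. Use fresh cells in supernatant mixed 1:1 with reduced BHI, which labels similarly to pure broth, and give 20 µM EdU at 37°C. Bring us that sample with pure-broth and no-EdU controls, so that we can estimate sorting time from a measured fraction. When reporting, say that you selected for replication potential in this medium, which may differ from replication in the gut.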